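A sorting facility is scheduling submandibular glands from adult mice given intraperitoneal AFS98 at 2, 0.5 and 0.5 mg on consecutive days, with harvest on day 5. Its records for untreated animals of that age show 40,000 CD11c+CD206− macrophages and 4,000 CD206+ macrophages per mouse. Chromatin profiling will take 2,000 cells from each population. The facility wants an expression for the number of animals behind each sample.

Calculate the requirement for each subset separately, assume heavy loss of both until you have pilot counts, and use the larger answer.

An untreated mouse delivers B cells of a subset to the collection tube. Treatment leaves a fraction r, so n mice deliver nBr cells. To collect C cells with safety factor S, you need n = CS ÷ (Br), rounded up.

Total retention is (B₁r₁ + B₂r₂) ÷ (B₁ + B₂). Here CD11c+ cells carry ten elevenths of the weight, so the total says little about CD206+ retention. A shared developmental need for CSF1R does not make the fractions equal either, since brief blockade tests what established cells need immediately.

With S = 1.5 and both retentions provisionally 0.1, CD11c+ cells require one mouse and CD206+ cells require eight. The limiting subset switches if CD206+ retention exceeds ten times CD11c+ retention.

CD206+ outcomes range from relative sparing to marked loss across labs, and the cause is untested. Measure each r on this regimen by dividing absolute counts per gland in a few treated mice by those in isotype controls.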